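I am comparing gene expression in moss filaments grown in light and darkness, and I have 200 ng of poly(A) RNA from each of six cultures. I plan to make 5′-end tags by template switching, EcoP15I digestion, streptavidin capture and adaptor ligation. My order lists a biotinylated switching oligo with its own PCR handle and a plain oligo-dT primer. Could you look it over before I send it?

Change one item: order the oligo-dT primer with 5′ biotin-TEG too. It should carry that group, an EcoP15I site and a 20-base oligo-dT stretch. The switching oligo needs 5′ biotin-TEG, its unique handle and an EcoP15I site. Use about 1.2 µM of each, and keep biotin-TEG on both primers for the roughly three PCR cycles that make double-stranded cDNA.

A plain primer can give byproducts containing its own sequence, which waste reads, and the modification suppresses them. Possibly reverse transcriptase copies the primer to its free end and then switches templates, making a false tag that the beads accept. A bulky end would hinder this, although that explanation is untested.

Your beads will now collect poly(A)-end fragments as well. These lack the switching oligo's handle, so they should not multiply exponentially when you amplify from that handle and the adaptor.

The evidence is only qualitative, so run a pilot. Before filtering, calculate the fraction of reads that contain the primer's sequence in either orientation.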